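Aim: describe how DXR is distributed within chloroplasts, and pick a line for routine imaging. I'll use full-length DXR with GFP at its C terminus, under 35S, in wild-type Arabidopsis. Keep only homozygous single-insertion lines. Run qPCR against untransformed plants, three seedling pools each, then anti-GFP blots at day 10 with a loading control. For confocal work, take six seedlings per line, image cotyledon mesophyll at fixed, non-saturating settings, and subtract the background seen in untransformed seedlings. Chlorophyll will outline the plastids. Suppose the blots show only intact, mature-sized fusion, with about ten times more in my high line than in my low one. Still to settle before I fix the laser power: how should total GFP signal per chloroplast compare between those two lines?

Let's connect the two measurements. The blot counts fusion molecules per amount of tissue protein, and the microscope counts fluorescent ones per chloroplast. The band is intact and mature-sized, so the transit peptide has been removed and the protein has been imported. We have no appreciable precursor or free GFP to upset the comparison, and with similar chloroplast numbers the two ratios should agree.

We might worry that the tag misfolds or inactivates DXR. But GFP fluoresces whether or not its partner catalyses anything, so inactivity would not change our ratio. Misfolding matters only if it also darkens GFP, and does so more in one line. To turn tenfold into fivefold, the fluorescent fraction in the high line would have to be half that in the low line. We have the same protein in the same compartment, with no sign of breakdown, so we have little reason to expect so large a difference.

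Then we have distribution. At higher levels the fusion may gather into bright spots. That moves photons around without ordinarily removing many, so the total should hold, provided we sum through the whole chloroplast. A single optical section could miss or overrepresent a spot, and the brightest pixels could differ by well over tenfold.

We should therefore expect roughly ten times more background-subtracted GFP signal per chloroplast in the high line, averaged across seedlings and within the precision of the blot. Let's set the laser so that the brightest structures in the high line stay below saturation, confirm that the low line clears background, and collect z-stacks at those settings. For routine imaging, we would pick the lowest expresser that gives a clear signal.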